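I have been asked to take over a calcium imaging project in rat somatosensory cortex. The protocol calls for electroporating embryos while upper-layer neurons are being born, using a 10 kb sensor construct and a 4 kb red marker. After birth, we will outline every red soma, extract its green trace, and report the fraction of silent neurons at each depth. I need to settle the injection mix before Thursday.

My marker is less than half the sensor's length. Smaller DNA appears to penetrate farther from the ventricle, reaching earlier-born cells that settle deeper, so the sensor should favor later-born, superficial neurons, although dilution would suggest otherwise. I could end up calling deep cells silent when they simply have no sensor. Equal molarity won't prevent that. I'll use a marker near 10 kb and compare supercoiling on an uncut gel. Since I'm extrapolating from limited mouse evidence, I'll also stain pilot sections for the sensor and check red cells at every depth.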